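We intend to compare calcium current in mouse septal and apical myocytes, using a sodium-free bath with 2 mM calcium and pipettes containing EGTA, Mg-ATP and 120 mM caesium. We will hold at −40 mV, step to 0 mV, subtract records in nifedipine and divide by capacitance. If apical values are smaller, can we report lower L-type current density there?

Most people would ask whether apical cells are simply smaller, but dividing by capacitance covers that.

I also notice a supporting ion in great excess over the measured one, which can make slight side effects substantial. In sodium-free recordings of tetrodotoxin-sensitive calcium current, caesium leaves through sodium channels and can wipe out the apical inward signal.

That requires sodium channels that open. Holding at −40 mV inactivates them before your step begins, so the exit is shut. Your L-type channels, at 0 mV with millimolar calcium outside, strongly favour calcium over caesium.

So yes, a reproducible difference would support lower apical L-type density at that voltage. Keep your caesium solution, use the same protocol for both regions, and report the nifedipine-sensitive peaks in pA/pF.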